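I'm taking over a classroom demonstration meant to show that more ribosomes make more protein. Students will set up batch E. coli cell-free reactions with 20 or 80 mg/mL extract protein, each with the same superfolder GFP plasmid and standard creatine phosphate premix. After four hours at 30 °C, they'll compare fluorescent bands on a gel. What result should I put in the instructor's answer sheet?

It's tempting to write "four times as much". But that multiplies one part of a balanced mixture and assumes that the remaining parts still suit it. Wherever ingredients depend on one another, pushing one far beyond its normal range can move the best level of the others, and output can even go down.

The students will be quadrupling the extract over an unchanged supply of nucleoside triphosphates (NTPs). For this system the outcome is known, although its explanation isn't: the concentrated tube should give roughly a fifth as much protein. The class would leave believing that extra ribosomes hinder translation. I shouldn't blame a simple lack of RNA building blocks either, since extra ATP or ADP alone also restores activity.

The sheet will predict a fainter band at 80 mg/mL, and explain that concentrated extract has a higher NTP optimum. I'll also rebuild the exercise around that. Students will add NTPs separately at 1×, 2× and 3× to both extract concentrations, where 1× is 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. I'll rehearse it first, starting magnesium at about 14 mM added. Doubling should roughly triple the concentrated yield, with little further benefit at 3×, while high NTPs should weaken the dilute reaction's band.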